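Does measuring every sample at the same time make a comparison fair? Rat brain slices acquire the ability to weaken their synapses over several hours after cutting, and old tissue takes longer, possibly for reasons involving calcium. An early test shows an age deficit that later fades. Equal timing can turn a difference in speed into an apparent difference in capacity.

Here is a typical booking for our live-cell imager.

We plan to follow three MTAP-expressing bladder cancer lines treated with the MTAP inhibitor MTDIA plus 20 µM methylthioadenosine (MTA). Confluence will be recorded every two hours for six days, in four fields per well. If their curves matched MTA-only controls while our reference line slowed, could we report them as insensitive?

Frequent images still cover only one early window, and anything slower than that window registers as absent. The reference is your younger tissue and the bladder lines may be the old, so you risk dismissing sensitive cells. You could report only that no effect appeared within six days.

Prostate lines can pass that point unaffected and have nanomolar IC50s on day 12, perhaps because they temporarily make extra MTAP. Whether bladder lines do so needs testing. Slices merely need rest, but your cells need continued exposure, so please book at least twelve days. Replace drug and MTA every 48 hours, and count and replate every four days, since confluent controls would conceal inhibition. Extend the booking if IC50s keep falling, and reserve "insensitive" for lines unaffected throughout.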